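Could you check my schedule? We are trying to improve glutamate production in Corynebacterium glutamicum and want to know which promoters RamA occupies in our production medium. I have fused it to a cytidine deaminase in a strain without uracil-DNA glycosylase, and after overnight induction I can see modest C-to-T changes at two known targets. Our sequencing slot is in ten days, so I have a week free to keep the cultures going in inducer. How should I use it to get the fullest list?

Most people would passage all week and sequence the last flask, reasoning that inherited edits can only accumulate. That flask may give you the shortest list. Editing can crest within about a day and then sink at every target despite fresh inducer, probably because cells carrying harmful edits get outgrown.

Spend the week finding your best harvest time instead. Induce three independent cultures near OD600 1.0 and dilute them fivefold into fresh inducer every 12 hours. This limits competition without abolishing it. Bank pellets at 0, 12, 24, 36, 48 and 72 hours. Sanger-sequence several strong and weak targets, score the most edited base in each, and submit the pellets from the top of the curve. The 24-hour guide comes from Pseudomonas and may not suit your organism or medium.

Ask for about 100-fold coverage, keep variants common to all three cultures, and remove those in parent, empty-vector and deaminase-only controls. Look for a motif within 100 bases of promoter edits, and verify binding before you engineer anything.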